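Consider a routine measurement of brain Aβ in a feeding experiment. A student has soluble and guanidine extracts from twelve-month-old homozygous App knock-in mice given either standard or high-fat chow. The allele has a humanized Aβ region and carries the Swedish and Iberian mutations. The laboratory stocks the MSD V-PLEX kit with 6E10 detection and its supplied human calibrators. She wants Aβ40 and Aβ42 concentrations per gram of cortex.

Most people would use the stocked kit and its calibrators, and here that is correct. A substitution inside an epitope, such as Arctic within that of 4G8, would justify comparing detectors on real extracts and questioning absolute values, without predicting the more sensitive kit. Swedish and Iberian, however, lie outside Aβ40 and Aβ42, so these peptides match the human standards.

The student should match guanidine between standards and samples, make the usual linearity and recovery checks, and read concentrations from the curve. She then multiplies by dilution factor and extract volume and divides by tissue mass.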